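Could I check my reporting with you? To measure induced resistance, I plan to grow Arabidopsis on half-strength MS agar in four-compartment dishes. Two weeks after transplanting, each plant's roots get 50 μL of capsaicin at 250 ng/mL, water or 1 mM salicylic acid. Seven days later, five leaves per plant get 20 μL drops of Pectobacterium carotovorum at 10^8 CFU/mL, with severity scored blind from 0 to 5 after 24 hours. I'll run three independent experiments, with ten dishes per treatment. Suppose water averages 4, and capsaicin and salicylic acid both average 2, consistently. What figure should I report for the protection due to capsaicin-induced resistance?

Capsaicin has some antibacterial activity of its own, so before calling this induced resistance I'd ask whether it could reach the leaves and inhibit Pectobacterium directly. Each plant gets 50 μL at 250 ng/mL, which is only 12.5 ng. Even if all of it survived the week, travelled up from the roots and collected in your five inoculum drops, that would give 125 ng/mL. Direct inhibition generally takes roughly tens to hundreds of micrograms per millilitre, so even that extreme case falls short by a hundredfold or more. With the treatment and challenge also separated in place and time, it's reasonable to attribute the protection to the plant's response.

That leaves the usual calculation against the water control, (4 − 2)/4 × 100, which gives 50%. Salicylic acid also gives 50%. It is your positive control, showing that resistance can be induced in this setup, and it doesn't enter the capsaicin calculation.

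I'd average the leaf scores within each plant and then within each dish, calculate the reduction for each of the three experiments, and report the mean with its spread. Since the scale is a severity rating, name it alongside the percentage. Your sentence could read, "Root treatment with capsaicin reduced the mean soft rot severity score by 50% at 24 hours, from 4 to 2 on a 0 to 5 scale, comparable to 1 mM salicylic acid."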